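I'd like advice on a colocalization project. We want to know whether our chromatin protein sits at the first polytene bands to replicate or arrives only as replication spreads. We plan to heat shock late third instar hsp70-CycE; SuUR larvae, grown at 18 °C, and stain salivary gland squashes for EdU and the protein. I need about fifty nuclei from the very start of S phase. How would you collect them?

Most people would shock at 37 °C and wait until everything labels. In these glands that takes some two to three hours, because entry is staggered, so many nuclei would be past the start and a late-arriving protein could look like an early resident. Instead, give larvae about to pupate 30 minutes at 35 °C, then rest them at room temperature. Very early nuclei appear in groups at 70 minutes, and all are replicating by 90. Dissect at 70, label with 4 µM EdU for 7–10 minutes, fix immediately, and score colocalization in the earliest patterns.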